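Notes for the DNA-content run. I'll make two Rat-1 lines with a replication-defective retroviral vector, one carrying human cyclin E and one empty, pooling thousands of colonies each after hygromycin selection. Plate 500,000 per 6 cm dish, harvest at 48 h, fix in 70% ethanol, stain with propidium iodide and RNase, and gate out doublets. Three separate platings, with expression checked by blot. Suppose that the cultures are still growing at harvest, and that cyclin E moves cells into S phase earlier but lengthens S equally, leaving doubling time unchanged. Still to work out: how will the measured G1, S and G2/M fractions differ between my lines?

If this comparison misled despite good blots and consistent platings, one possible cause would be a baseline altered by infection and hygromycin selection. Both lines undergo the same process, however, and pooling thousands of colonies averages out insertion effects. Selection would have to leave a lasting, line-specific change comparable to that of cyclin E, which is unlikely in recovered, growing pools. The empty vector is the appropriate baseline.

Another possibility is that the histogram hides the shift. Propidium iodide reports DNA content, so cells that have only just begun replication fall within the G1 peak. To erase the difference, nearly all the added S-phase time would have to be spent with only a few percent of the genome copied. Slower replication spread across S would be readily visible, so some underestimation is more plausible than disappearance. Crowding could also inflate G1, but continued growth at harvest makes a large effect unlikely.

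The fractions therefore follow the time spent in each phase, weighted towards young cells because every division produces two. As a rough illustration, an 18-hour cycle with 9 hours in G1, 6 in S and 3 in G2/M gives about 59%, 29% and 12%. Moving three hours from G1 into S gives about 41%, 47% and 12%. The G2/M fraction stays constant because its duration and the total cycle length are both unchanged.

The cyclin E line should thus show a lower G1 fraction, a correspondingly higher S fraction and essentially the same G2/M fraction as the vector line. The size of the shift depends on how many hours are transferred. The larger S fraction would not mean faster proliferation, since the doubling times are equal. The run is sound as planned, and a short EdU pulse would sharpen the G1/S boundary if needed.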